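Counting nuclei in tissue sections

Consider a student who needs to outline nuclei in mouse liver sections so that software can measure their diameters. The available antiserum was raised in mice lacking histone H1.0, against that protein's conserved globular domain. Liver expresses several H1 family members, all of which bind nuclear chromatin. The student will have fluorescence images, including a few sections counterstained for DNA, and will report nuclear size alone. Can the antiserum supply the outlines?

Every member of this family occupies the structure being measured. Whichever H1 protein the serum binds, it marks nuclear chromatin, and the student makes no claim about H1.0 itself.

The identity of the bound protein matters when staining is credited to one family member. Immunizing a knockout animal does not guarantee that specificity. In the GGA family, serum raised against GGA3 in null mice also recognizes the host's own GGA1 on immunoblots, although it isn't established that histone sera behave similarly. A claim about H1.0 in particular would call for measuring it and its paralogs in these cells, especially if it were scarce, and showing that staining disappears in matched null cells that retain the others.

Nuclear outlines need only the usual imaging controls. Run a section without primary serum, which is especially useful with mouse antibodies on mouse tissue. Avoid saturating the detector, and use the counterstained sections to confirm that the outlines follow the DNA and that nuclei are not missed. Then measure the diameters as planned, describing the serum as a nuclear marker.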